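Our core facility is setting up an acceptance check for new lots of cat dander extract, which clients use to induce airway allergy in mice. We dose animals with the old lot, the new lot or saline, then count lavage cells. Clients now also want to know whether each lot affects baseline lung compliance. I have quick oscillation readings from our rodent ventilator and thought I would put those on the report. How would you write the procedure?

I would build it around compliance measured over the whole volume range, starting from gas-free lungs. Your quick readings could make an active lot look like saline. After dust mite exposure, compliance typically appears only about 3% low by oscillometry and about 6% low on a 3–40 cmH₂O loop, although it is roughly 35% low after degassing. High pressure alone is therefore insufficient, and the benefit probably comes from starting all lungs equally empty.

Give your operators these instructions.

1. Test every group at the same interval after its final dose, no later than three days.
2. Complete any oscillation readings and partial loops before the terminal steps below.
3. With the mouse deeply anesthetized, ventilate on 100% oxygen for roughly five minutes. Seal the airway for roughly five minutes more.
4. Fill the lungs slowly to 40 cmH₂O, and log the delivered volume as total lung capacity (TLC).
5. Empty them to −10 cmH₂O. Log the retained air as residual volume (RV), and TLC − RV as vital capacity.
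6. Reject runs with leakage or incomplete gas absorption.
7. Divide the volume change by the pressure change along the linear stretch of deflation, about 3–7 cmH₂O. Verify this window on your instrument and then lock it. This value, C, is the main result.
8. Log the deflation volume at 10 cmH₂O as a percentage of TLC, and then collect lavage.

Validate the procedure with your old lot before setting acceptance limits. The evidence is limited to dust mite in female BALB/c mice from a single laboratory, so cat dander may behave differently. If it behaves similarly, TLC should drop by about a quarter and C should decline as eosinophils rise.

State the maneuver on every report, and explain that C establishes neither remodeling nor airway hyperresponsiveness. For lots checked only by oscillation, write that full-range compliance was not assessed and could still be substantially reduced.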